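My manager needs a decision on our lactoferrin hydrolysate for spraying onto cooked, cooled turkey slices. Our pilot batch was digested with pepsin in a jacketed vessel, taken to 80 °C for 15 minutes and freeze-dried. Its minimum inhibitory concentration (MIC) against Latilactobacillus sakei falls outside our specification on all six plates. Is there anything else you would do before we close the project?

Make an unheated batch first, because that hot hold can weaken the product around twentyfold. All six plates would inherit the loss, and lactoferricin's heat resistance does not extend automatically to the whole hydrolysate. After digestion, draw off half and slowly add 1 M NaOH until it remains at pH 8.0 to stop pepsin. Heat the remainder, match pH and salt, and compare MICs. A fourfold or greater advantage for unheated material over separate runs implicates heating. The expected gain rests on little evidence, so decide from the measured unheated MIC.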